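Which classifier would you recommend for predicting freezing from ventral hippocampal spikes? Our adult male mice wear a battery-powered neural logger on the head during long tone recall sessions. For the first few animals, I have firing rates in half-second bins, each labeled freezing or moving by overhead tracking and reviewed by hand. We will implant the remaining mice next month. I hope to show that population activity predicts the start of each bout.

Your labels arise whenever a mouse holds still, which includes any time spent resting its logger against the floor or wall. Hand review cannot reliably separate that from freezing, so any classifier might learn rest.

Before implanting more, compare full-length side videos of habituated, unconditioned mice with and without loggers. If loggers cause propping or extra immobility, reduce or support the weight and repeat. Train only on sessions with normal posture. If ambiguity stays frequent, measure freezing in a separate unequipped cohort and decode tone versus baseline, dropping the claim about bout onset.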